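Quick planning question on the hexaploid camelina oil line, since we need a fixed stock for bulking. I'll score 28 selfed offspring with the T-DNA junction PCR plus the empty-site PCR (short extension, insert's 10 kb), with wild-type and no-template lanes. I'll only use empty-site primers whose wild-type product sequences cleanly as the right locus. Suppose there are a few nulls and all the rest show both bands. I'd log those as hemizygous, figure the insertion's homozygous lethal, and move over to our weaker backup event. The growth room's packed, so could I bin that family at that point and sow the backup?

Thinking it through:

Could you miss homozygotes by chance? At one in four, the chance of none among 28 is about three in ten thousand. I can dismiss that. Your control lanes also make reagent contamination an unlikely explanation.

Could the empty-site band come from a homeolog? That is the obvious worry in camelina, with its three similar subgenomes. The clean sequence comes from wild type, where the perfect target can outcompete its relatives. What happens in a homozygote? Both targets carry 10 kb and cannot amplify. The primers may then copy a homeolog of the same size, making the plant look hemizygous. That is only a possibility here, but lethality is equally unproven.

Would screening more offspring help? No. The same assay would miscall each new homozygote. Resequencing wild type would just give another clean read.

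What would tell them apart? Sequence the empty-site band from the two-band plants themselves, and compare it with all three subgenomes at distinguishing bases. The intended locus supports a hemizygote. A homeolog marks a probable homozygote. Confirm that plant by junction PCR on about sixteen unselected selfed seedlings, which should all be positive. If every read is on target, suspect the insertion itself and move to the backup then.

So do not bin the family on the gel result. Your fixed stock could already be in that tray.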